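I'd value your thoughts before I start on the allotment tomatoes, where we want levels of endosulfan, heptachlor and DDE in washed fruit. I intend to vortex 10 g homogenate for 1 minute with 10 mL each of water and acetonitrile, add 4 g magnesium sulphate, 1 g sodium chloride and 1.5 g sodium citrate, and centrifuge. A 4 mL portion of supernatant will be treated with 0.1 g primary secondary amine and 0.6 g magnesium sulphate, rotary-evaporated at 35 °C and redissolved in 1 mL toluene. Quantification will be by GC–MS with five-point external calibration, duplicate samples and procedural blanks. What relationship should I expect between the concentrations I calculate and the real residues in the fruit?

Your extraction puts 10 g of fruit into roughly 10 mL of acetonitrile, so concentrating 4 mL to 1 mL gives about 4 g of fruit per mL. A residue of 10 µg/kg should therefore appear at 40 µg/L. The added water brings the aqueous phase to nearly 20 mL, but 6.5 g of salts should still separate the layers, and these very hydrophobic compounds strongly favour the organic one.

Co-extractives will outweigh the analytes many thousandfold and can occupy active sites in the GC inlet, letting more pesticide through than from solvent standards. This can greatly inflate results for polar pesticides. Your organochlorines interact relatively weakly with those sites, so with a clean, deactivated liner I would expect enhancement of roughly 0–20%, least for DDE.

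Handling losses work the other way. The 0.7 g of clean-up solids could retain roughly 10–20% of the liquid, so rinse them or evaporate a measured volume and correct for it. Heptachlor can also be lost if you keep pumping on a dry flask, so add the toluene just before dryness.

I would expect your calculated concentrations to track the real residues in washed fruit approximately one to one, within roughly 20–30%, after dividing the vial concentration by four, or by the corrected factor. Sum alpha- and beta-endosulfan, and include the sulphate if you want total residue. Tomato spiked before and after extraction will measure recovery and enhancement separately; use matrix-matched standards if enhancement exceeds about 20%.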